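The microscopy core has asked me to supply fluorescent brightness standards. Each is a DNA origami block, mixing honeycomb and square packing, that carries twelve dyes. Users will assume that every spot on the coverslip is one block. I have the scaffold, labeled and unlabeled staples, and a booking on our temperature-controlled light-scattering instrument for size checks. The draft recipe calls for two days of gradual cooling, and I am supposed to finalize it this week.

If I simply approve the recipe, I may ship dimers that pass for single spots with twice the dyes. Two days sounds careful, but folding can be over in a few hours, and completed blocks seem to associate when left warm.

My instrument booking is better spent finding when they form. I'll load about 20 µL of folding mixture, choosing a laser that doesn't excite the dyes, and denature at 67 °C. Then I'll log static intensity for half an hour per degree on the way down. Binding staples makes each scaffold heavier, so the steep rises will identify the window. I shouldn't guess it from the lattice, because it could lie in the low sixties or the fifties.

Steps that flatten promptly will get 10–30 minutes, and those still climbing will get about an hour. I'll precede them with 15 minutes at 67 °C and afterward chill straight to 4 °C.

Short programs have only limited, qualitative support, and intensity can't separate blocks from clumps. I'll examine a gel and image the extracted leading band before signing off.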